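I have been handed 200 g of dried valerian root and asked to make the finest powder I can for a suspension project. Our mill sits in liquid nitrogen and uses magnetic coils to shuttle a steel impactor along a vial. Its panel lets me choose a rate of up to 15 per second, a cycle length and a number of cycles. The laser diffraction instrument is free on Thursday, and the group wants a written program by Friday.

My first instinct is to select 15 and keep adding time, but that assumes faster impacts always grind finer. In this type of mill, size can pass through a minimum at a middle rate, and full speed can leave particles about twice as large. Extra cycles may never close that gap. Perhaps the field reverses before the impactor finishes its stroke, although that explanation is untested.

So I will settle the rate first. I will mill equal loads at 8, 10, 12 and 15 per second, each with 5 minutes of precooling and four 3-minute cycles separated by 1 minute of cooling. I will rank them by D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ, and check the 90th-percentile diameter for coarse leftovers.

Only at the winning rate will I try cycles of 1 to 5 minutes, keeping the shortest on the plateau. The evidence for this behavior is narrow, so I will repeat the winner and its neighbors on fresh valerian before writing up the program.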